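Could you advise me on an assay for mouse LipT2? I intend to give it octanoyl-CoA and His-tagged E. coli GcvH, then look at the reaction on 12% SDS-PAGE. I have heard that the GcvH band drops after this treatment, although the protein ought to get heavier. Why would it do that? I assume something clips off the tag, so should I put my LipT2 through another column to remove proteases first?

The band does drop, with mouse LipT2 as with LipB, and nobody knows why. Clipping is ruled out, because mass spectrometry shows the normal 126 Da gain from one octanoyl group. The intact, modified protein simply travels visibly farther than apo-GcvH on a 12% SDS gel, so treating the shift as damage would mean trying to eliminate your own product. Skip the extra column. Put apo-GcvH, a mixture lacking LipT2 and the complete reaction in neighboring lanes, and take the faster GcvH band that requires LipT2 as evidence of transfer.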